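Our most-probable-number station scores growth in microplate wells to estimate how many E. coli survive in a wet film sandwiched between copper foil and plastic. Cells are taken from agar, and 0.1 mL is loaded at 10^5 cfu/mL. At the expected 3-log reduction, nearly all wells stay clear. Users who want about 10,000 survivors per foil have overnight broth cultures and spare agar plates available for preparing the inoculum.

Those broth cultures would change the answer, because liquid-grown cells withstand copper better.

1. Stay with agar and your established contact time, as these largely determine the log reduction, R.
2. Load 10^8 cfu/mL in 1/500 nutrient broth, since density × 0.1 mL × 10^(−3) then gives 10,000 survivors. Copper-binding calculations predict shielding, but on the metal R appears to hold approximately steady.
3. Validate R at three densities in parallel with at least three independent cultures, because the supporting data are few and outcomes vary among laboratories.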